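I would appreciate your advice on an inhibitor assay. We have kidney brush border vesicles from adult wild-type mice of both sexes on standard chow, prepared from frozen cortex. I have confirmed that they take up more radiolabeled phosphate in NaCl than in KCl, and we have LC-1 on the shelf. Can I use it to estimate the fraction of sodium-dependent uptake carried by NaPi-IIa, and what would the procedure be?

Yes, comparing vehicle with LC-1 will answer your question. The compound also blocks NaPi-IIb and NaPi-IIc, which matters where they carry substantial uptake. In human kidney vesicles they carry roughly 20–40%, so a selective inhibitor such as BAY-767 is needed there. Your vesicles come from normal adult mice, where those two contribute almost nothing, so you can read LC-1-sensitive uptake as NaPi-IIa.

1. Run a short time course at 25°C and pH 7.4. Ten seconds should fall within the linear phase, even with frozen starting tissue.
2. Test LC-1 from 1 nM to 100 µM on these vesicles, since potency in cultured cells may not carry over. Inhibition is likely to be greatest with 100 µM in the uptake solution, and the compound will not dissolve beyond that.
3. Split each preparation between vehicle and your chosen LC-1 concentration. Assay both in triplicate in NaCl and in KCl, holding DMSO at 1%.
4. Take NaCl uptake minus KCl uptake for each treatment. Call the vehicle difference V and the LC-1 difference P.
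5. Calculate 100 × (V − P)/V for each preparation, and summarize males and females separately. Expect something near 80%.
6. Confirm that LC-1 alters neither sodium-independent phosphate uptake nor sodium-dependent leucine uptake. A change would suggest a general effect on the vesicles or their sodium gradient.

If your estimate comes out low, first see whether the titration reached a plateau. Solubility can stop you short of full block, leaving some NaPi-IIa activity in the remainder. The assay does not identify the transporters in that remainder, so do not assign it to PiT-1 or PiT-2.

In your methods, state that LC-1-sensitive uptake measures SLC34 activity, which in these mouse vesicles is essentially all NaPi-IIa. You can go ahead with the inhibitor you already have.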